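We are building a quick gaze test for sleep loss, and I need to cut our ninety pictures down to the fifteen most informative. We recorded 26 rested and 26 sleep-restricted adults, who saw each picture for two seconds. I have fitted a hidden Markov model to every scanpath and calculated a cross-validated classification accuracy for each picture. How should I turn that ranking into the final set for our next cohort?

First find out whether there is a dependable signal to rank. Models of such brief recordings depend on their random initialization, so your leading pictures may simply have received lucky fits. Even the average over all ninety can gain or lose significance with a new seed. Permuting labels on your existing fits would leave that possibility unexamined.

1. Commit to ten or more seeds and regenerate every model with each, holding the number and order of states constant. This step matters most.
2. Use just the leading principal component at first. Let nested cross-validation justify any others.
3. Recompute each picture's cross-validated accuracy for each seed. Keep held-out people out of the scaling, component estimation and classifier training, and scale both sleep groups together.
4. Rerun that classification for about 2,000 reallocations of participants to groups, sharing the reallocations across seeds. They should score roughly 50% on average. Track down possible leakage if they score much more.
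5. Record all seeds' means, medians, empirical chance levels and p-values. Judge medians against shuffled medians. Never keep each picture's best seed, which can make near-chance performance look useful.
6. For an overall decision, pool accuracy across pictures and seeds and calculate p = (1 + b)/(1 + B), where b of the B shuffled averages are at least as high. This pooled test is reasonable but untried, so show the individual runs beside it. Increase the seed count S until SD/√S, using the between-seed SD, is small compared with the gain over chance.

If significance depends on the seed, the signal is fragile and I would postpone the shortlist. Examine fixation counts and durations as well, since they may detect sleep loss when classification does not. If the runs agree, rank pictures by seed-averaged accuracy and check that similar pictures lead across runs. Your next cohort must still validate the chosen fifteen, because refitting is not replication.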